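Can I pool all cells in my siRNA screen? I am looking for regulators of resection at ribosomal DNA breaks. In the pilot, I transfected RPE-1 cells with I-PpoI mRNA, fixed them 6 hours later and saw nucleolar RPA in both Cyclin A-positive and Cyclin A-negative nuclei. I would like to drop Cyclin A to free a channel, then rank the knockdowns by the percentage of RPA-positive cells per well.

**Best answer:** Keep Cyclin A, and repeat the pilot with earlier fixation. For the first 2 hours, resection at these breaks is largely an S/G2 event. G1 cells join from about 4 hours, possibly because recutting makes the breaks persist, so your pilot could easily have missed the dependence. A late screen mixes both responses, while a pooled early screen could call any knockdown that arrests cells in G1 a resection hit.

Fix pilot wells at 0, 1, 2, 4 and 6 hours, and check that early γH2AX is comparable between the Cyclin A classes. Set an RPA cutoff with catalytically inactive I-PpoI, counting foci within and around nucleoli. For each class, plot RPA-positive damaged cells divided by all damaged cells. CtIP siRNA should lower the signal.

Screen at the earliest time when both classes are damaged and S/G2 RPA exceeds background, probably 1–2 hours, and rank hits within S/G2. The timings rest on only two human lines, so let your pilot decide. Treat late G1 signal as a separate readout.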